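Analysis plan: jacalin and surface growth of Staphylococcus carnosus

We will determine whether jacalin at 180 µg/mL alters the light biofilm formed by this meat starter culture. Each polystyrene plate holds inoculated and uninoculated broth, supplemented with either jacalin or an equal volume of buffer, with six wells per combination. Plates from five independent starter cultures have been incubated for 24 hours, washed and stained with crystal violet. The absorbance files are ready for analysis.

Primary comparison. Both culture groups will share one blank, the uninoculated broth with buffer. We will not subtract uninoculated jacalin wells from treated cultures. Doing so assumes that the protein contributes equal staining with and without bacteria, whereas it can contribute considerably more in their absence. With a light biofilm, the excess subtraction could erase the entire signal and be mistaken for inhibition.

Data preparation. For each plate we will average the jacalin cultures (Cp), buffer cultures (Cb), uninoculated jacalin wells (Sp) and uninoculated buffer wells (Sb). The first figure will display these four groups uncorrected. Unless Cb is clearly greater than Sb, we will declare the assay unable to detect inhibition.

Estimation. We will report Cp − Sb and Cb − Sb. Their difference, D = Cp − Cb, will be tested against zero across the five experiments and given with a 95% confidence interval.

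Interference control. We will report I = Sp − Sb as a result in its own right. Finding Sp clearly above Cp will show that the background is not additive. Finding it below Cp will not be accepted as proof that it is. No negative value will be replaced by zero.

Sensitivity. If a fraction f of the interference remains in cultures, the true effect is D − fI. Taking f to lie between zero and one, we will quote the range from D − I to D, noting that it excludes sampling error. If I is negligible, the choice of blank will hardly matter.

Interpretation. A D close to zero will be described as no detectable change in staining, with the interference disclosed. A clearly negative D will count as a reduction that extra dye retention cannot explain. A positive D smaller than I will be flagged as a possible artefact.

Follow-up. Evidence on which proteins, strains and plastics show this behaviour is limited, so we will rely on our own controls and resolve ambiguous outcomes with viable counts of attached cells.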